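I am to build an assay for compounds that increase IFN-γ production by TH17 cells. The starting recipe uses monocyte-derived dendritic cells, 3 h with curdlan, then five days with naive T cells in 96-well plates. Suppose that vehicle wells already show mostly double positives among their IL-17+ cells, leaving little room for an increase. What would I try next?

This recipe starts its second stage while the first is still developing. If a restraint builds slowly, anything launched ahead of it runs unchecked, and the baseline looks naturally high.

My missing restraint would probably be TGF-β, which dendritic cells activate many hours after dectin-1 stimulation. I could wrongly write off curdlan as unsuitable, or miss compounds that release a brake my cultures never applied.

The length of priming can flip this phenotype, so I would compare 3 h with 48 h in matched donors, expecting co-producers to drop from about three quarters to a fifth. Adding active TGF-β1 at 20 ng/ml to short-primed wells should do likewise if I have the cause right. Then I would screen with 48 h priming, using 5 µg/ml antibody against TGF-β receptor II as a positive control, which should lift the fraction to around 65%.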